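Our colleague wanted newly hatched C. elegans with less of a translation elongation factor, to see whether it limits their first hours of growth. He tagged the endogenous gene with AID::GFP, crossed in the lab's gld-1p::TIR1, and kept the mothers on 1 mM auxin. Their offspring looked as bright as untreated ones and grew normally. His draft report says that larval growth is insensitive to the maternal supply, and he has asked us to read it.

The conclusion does not follow, because the larvae show no sign of having lost the protein. He should change the TIR1 driver before spending more time on auxin. With a ribosomal target, gld-1p can leave hatchlings unchanged even at 1 mM. It acts mainly in the distal germline, so later synthesis might replace what is destroyed, though that explanation is unproven.

The better candidate is sun-1p, which is active in the germline and early embryo. He should make it and the tag homozygous, give L4 mothers 250 µM IAA for 24 hours at 25°C, and hatch their embryos on food without auxin. He can then compare background-subtracted GFP per body area with untreated hatchlings of that strain. Ribosomal protein falls by only about a tenth, which is easy to miss by eye. Growth should be measured around 2.5-6 hours after hatching, since the deficit may fade during L1.

This advice rests on one ribosomal protein. Running both drivers under identical treatment will show whether it holds for his factor.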